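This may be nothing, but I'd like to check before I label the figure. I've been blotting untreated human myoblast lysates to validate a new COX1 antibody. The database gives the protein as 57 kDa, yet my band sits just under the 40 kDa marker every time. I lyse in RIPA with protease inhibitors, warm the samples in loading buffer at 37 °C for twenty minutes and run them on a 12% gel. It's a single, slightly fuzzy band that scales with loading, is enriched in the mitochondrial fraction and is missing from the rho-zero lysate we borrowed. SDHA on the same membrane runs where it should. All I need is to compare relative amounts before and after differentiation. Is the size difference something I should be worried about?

No, that's where COX1 normally runs. Although its predicted mass is 57 kDa, it usually appears at about 35 to 40 kDa on SDS gels. With twelve transmembrane helices, it binds SDS unusually and doesn't unfold like the soluble markers, so it migrates faster. The slight fuzziness is typical too.

Your validation is convincing. A single band that enriches with mitochondria and disappears in rho-zero cells is just what you'd want. Label it MT-CO1 to avoid confusion with cyclooxygenase 1, show the actual marker positions, and put something like "MT-CO1 (predicted 57 kDa) migrates just below 40 kDa, as is typical for this hydrophobic protein" in the legend. The rho-zero blot would make a useful supplementary panel.

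Keep the 37 °C incubation, because boiling makes COX1 aggregate. For the differentiation comparison, run a short dilution series of the myotube lysate, perhaps 5, 10 and 20 µg, since mitochondrial content usually rises and those samples will saturate first.

Normalise to a total protein stain, as actin, tubulin and GAPDH can all change during myogenesis, and use at least three independent differentiations. Keep SDHA alongside it. COX1 relative to total protein tells you whether there is more overall, while COX1 relative to SDHA suggests whether it has changed beyond the general increase in mitochondria.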